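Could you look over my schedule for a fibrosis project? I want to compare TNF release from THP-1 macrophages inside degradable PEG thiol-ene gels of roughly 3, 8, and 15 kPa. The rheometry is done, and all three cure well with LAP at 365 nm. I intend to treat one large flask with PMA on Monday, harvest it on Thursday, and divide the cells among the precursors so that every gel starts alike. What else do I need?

Cast the gels on Monday with untreated monocytes, and give the PMA afterward. Macrophages harvested from plastic can die after a photopolymerization that leaves monocytes healthy, possibly because they are more sensitive to radicals. Your identical starting populations could become different sets of survivors, which you might mistake for a stiffness effect.

Other groups have had mixed results, and the evidence covers only one soft formulation, around 2.6 kPa. Run a small viability pilot of both orders in your own gels, then use this schedule if it holds.

On day 0, resuspend monocytes at 5 million/mL in precursor prepared in PBS. A starting recipe for the soft gel is 7 mM norbornene on eight-arm PEG, 5 mM crosslinker thiols, and 2 mM each of laminin-derived peptide and LAP. Cure thin 20–40 µL discs at 365 nm, 10 mW/cm², for two minutes. Give each 500 µL of RPMI containing 10% serum and 200 nM PMA, leaving some of each stiffness without PMA.

After 72 hours, wash twice or more and switch to PMA-free medium before stimulating. If baseline TNF is high, try extending the washes or resting the cells.

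On days 1, 3, and 7, score live and dead cells through confocal stacks.

Once PMA treatment ends, pool about four spare gels per condition in 1 mL of collagenase at 300 U/mL. Digest at 37°C for no more than 30 minutes, pipetting at ten-minute intervals, and spin for five minutes at 150 × g. Label CD11b, fix, permeabilize, and label CD68. Run these on the cytometer beside untreated encapsulated cells and plastic-differentiated macrophages, looking for a match to the latter.

Do both checks at every stiffness, and divide TNF by viable cell number. Otherwise, unequal survival or differentiation could pass for altered secretion.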